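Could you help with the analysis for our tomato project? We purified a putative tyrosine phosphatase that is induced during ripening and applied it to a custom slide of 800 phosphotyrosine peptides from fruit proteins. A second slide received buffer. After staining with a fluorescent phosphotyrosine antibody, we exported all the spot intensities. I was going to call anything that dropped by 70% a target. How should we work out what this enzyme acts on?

Spot intensities like yours arise when antibody reaches an intact phosphopeptide. They fall if the phosphate is removed, if protein sits over it, or if something else in your preparation alters the peptide. No cutoff distinguishes these causes, and there is no established false-positive rate to apply, so call your spots candidates while you check them.

First, test whether catalysis is required. Run buffer, your enzyme and a catalytic mutant at the same concentration, scoring well-stained spots as 1 − (treated signal / buffer signal). The mutant may dim even more spots than the enzyme. Follow up shared spots individually, because a cysteine mutant can trap authentic substrates.

Next, add 100 µM orthovanadate to one enzyme incubation and 600 µM soluble phosphopeptide to another. Your hits should stay bright. That alone won't prove turnover, since either additive can keep the enzyme from binding.

Then look for protein on the glass by probing a treated slide with an antibody against your phosphatase. Also wash fresh treated and buffer slides in 6 M urea for 20 minutes, 3 M urea for 20 minutes, and water before phosphotyrosine staining. A spot that recovers was covered up. One that stays dark has probably changed chemically.

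Give most of your effort to demonstrating product. Order soluble versions of your best hits, one randomly picked non-hit and a known substrate. Stop reactions at several times with 1% trifluoroacetic acid, and quantify phosphorylated and dephosphorylated peptide by HPLC. Real hits will convert, while the non-hit should remain unchanged.

Finally, measure initial rates at concentrations below and above KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM with related enzymes. Your slide ranks only what you printed. If its winner turns over poorly, see what the enzyme's structural relatives hydrolyze, because its job in fruit could involve a phosphorylated metabolite.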